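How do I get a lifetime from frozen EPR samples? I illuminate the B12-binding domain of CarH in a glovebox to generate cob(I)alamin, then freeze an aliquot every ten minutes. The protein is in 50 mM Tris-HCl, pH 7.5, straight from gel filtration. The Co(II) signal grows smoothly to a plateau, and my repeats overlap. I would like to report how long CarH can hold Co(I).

Best answer: The usual approach is to fit that rise and credit the timescale to CarH, but overlapping repeats only describe CarH in Tris. Its Co(I) becomes Co(II) faster in Tris than in phosphate, even anaerobically. Exchange thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, and freeze parallel series in both buffers, matching pH, ionic strength, temperature, degassing and illumination. If exponential, fit S(t) = S∞ − ΔS·exp(−kt) and report each half-life, ln(2)/k, with its conditions. Treat even the phosphate value as a lower bound on what the protein can sustain.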